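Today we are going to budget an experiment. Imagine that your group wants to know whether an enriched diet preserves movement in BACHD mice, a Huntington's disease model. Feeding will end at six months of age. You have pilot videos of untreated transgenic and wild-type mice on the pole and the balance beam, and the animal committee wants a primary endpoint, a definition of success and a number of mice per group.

Many of you will define success as finishing sooner. But between 2 and 12 months, untreated BACHD mice can already outpace healthy ones, while slipping more and doing worse on the rotarod. Young N171-82Q mice can be quick down the pole too. A diet that worked might slow your animals, and you would call it harmful.

So settle the direction first, for your model, age and task. The evidence for speeding comes from one group, and reports from others are mixed. Go to your pilot videos and count errors as well as seconds.

Then define rescue as movement toward wild-type values. Choose something interpretable, such as beam slips, as your primary endpoint, and keep time secondary.

Only now do you calculate. For 80% power at a two-sided alpha of 0.05, you need about n = 16σ²/(fΔ)² per group. Here σ is the pilot standard deviation, Δ is the genotype gap and f is the fraction rescued. Halving a gap of two standard deviations takes about 16 mice per group. Work this out for each sex, because pooling can inflate variance.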